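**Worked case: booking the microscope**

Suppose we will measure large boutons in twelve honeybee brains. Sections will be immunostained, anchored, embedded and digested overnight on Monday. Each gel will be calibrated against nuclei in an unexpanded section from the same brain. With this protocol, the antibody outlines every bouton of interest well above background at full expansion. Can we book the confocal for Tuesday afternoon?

The obvious worry, that gels swell by different amounts, is met by calibrating each one.

Less obviously, the schedule stops labelling at a destructive step. Such steps often leave small, detectable remnants, so writing a sample off can waste information. Spiders kept for years in strong ethanol can still yield RNA sequences, probably because dehydration slows decay and fragments suffice. Similarly, digested brain sections can bind fresh antibody, and a second round lasting at least four days can rescue dim images.

That omission costs a result only when the first round leaves something too faint to measure. Here every bouton of interest is already clear after expansion, so restaining can be skipped. Keep the Tuesday booking. That morning, wash the gels and expand them through six 15-minute changes of water. Image them, and divide each length by that specimen's expansion factor.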